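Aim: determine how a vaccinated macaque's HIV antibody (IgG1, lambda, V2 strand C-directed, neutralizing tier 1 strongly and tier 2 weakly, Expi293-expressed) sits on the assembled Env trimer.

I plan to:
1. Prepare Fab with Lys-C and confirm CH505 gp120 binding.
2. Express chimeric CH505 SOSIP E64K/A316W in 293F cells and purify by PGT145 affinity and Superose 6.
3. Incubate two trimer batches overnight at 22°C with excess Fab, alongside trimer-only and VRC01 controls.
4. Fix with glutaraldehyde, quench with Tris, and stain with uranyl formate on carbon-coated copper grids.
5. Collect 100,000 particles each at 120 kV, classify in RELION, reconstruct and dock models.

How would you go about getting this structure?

A Fab of about 50 kDa is readily visible on Env in negative stain, and 100,000 particles should define its approach angle at roughly 20 Å if enough trimers carry it. Lys-C damage is covered by the binding check, and glutaraldehyde is unlikely to block binding because it is added after incubation.

The harder question is whether this trimer displays the epitope. Strong tier 1 and weak tier 2 neutralization suggests a preference for open Env. In the closed apex, strand C is held in a beta sheet beneath glycans, whereas vaccine-elicited antibodies to this segment often recognize a helix or loop. E64K and A316W suppress opening, and PGT145 purification further selects closed apexes. Binding to gp120, where V2 is freer, says little about this state, while VRC01 can bind closed trimers and would look fine regardless.

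As a rough illustration, a Fab with 10 nM affinity for an epitope available one ten-thousandth of the time has an effective affinity near 100 µM. At 1 µM Fab, about 1% of sites would be occupied, despite a molar excess. Overnight incubation helps if opening is merely slow, but cannot improve an unfavourable equilibrium. The likely result is a good map of bare trimer, with the few complexes too variable to reconstruct.

Poor occupancy is probably the main risk, although weak tier 2 activity leaves some chance of binding. Before making grids, test the actual purified SOSIP after the planned overnight incubation, unfixed, for Fab co-elution by size exclusion and gel analysis, with VRC01 as the comparison. If roughly one Fab or more is bound per trimer, proceed as written. Otherwise, switch to a more open trimer from a strain the antibody neutralizes well, lacking the two mutations and purified by lectin or 2G12 affinity, and interpret that structure as binding to open Env.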